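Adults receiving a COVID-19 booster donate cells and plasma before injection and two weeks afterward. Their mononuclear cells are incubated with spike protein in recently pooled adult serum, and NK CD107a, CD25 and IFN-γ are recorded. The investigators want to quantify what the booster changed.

Write the background-subtracted response as R(cells, antibody). Pooled immune serum fixes antibody at an already stimulating level, so antibody-driven markers should barely move. For influenza, these include CD107a and CD25, the latter requiring type I interferon but not detectably IL-2. Therefore, vary each input separately.

Antibody effect = CD107a(baseline cells, later plasma) − CD107a(baseline cells, earlier plasma), calculated per vaccine type.

Cellular effect = IFN-γ(later cells) − IFN-γ(baseline cells), calculated in intact and protein G-depleted portions of one pool, by cytomegalovirus status.

Influenza reports disagree, even on whether the first quantity is positive, so validate both for spike.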